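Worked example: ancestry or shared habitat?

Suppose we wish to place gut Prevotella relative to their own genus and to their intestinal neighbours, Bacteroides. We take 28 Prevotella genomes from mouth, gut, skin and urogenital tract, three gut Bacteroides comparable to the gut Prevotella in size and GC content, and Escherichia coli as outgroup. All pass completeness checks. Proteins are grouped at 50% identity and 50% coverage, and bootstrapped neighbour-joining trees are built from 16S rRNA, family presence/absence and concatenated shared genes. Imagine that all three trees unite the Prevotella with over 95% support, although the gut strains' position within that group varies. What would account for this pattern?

Shared ancestry accounts for it. Gut Prevotella are more closely related to Prevotella from other body sites than to the Bacteroides living beside them.

If habitat dominated, gut strains should join Bacteroides, especially in the presence/absence tree, which responds most to gene transfer and loss. Instead, gene content agrees with 16S rRNA and the concatenated genes, both of which mainly record descent.

Could three different Bacteroides have changed the outcome? They would have to be closer to some Prevotella than those are to the rest of their genus. Bacteroides proper form a separate lineage, so exchanging representatives should mostly alter branch lengths. These three also match the gut Prevotella in habitat, size and GC content, which would, if anything, draw the two together. They separate nonetheless.

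The gut strains' shifting position concerns finer branching, where short internal branches, limited 16S information and gene gain or loss can make trees disagree. Intestinal life may have shaped some of their genes, but they remain firmly within the Prevotella group.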